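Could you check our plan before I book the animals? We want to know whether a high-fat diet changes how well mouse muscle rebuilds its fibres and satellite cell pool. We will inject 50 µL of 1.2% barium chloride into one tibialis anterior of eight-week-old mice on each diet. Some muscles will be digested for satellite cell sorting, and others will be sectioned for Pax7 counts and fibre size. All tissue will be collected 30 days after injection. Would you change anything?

Your injection is reasonable as planned. I would question 50 µL if you were sorting cells or timing their first division within two days of injury. At that stage it leaves far fewer satellite cells than 10 µL does, and the survivors divide later. You are collecting at day 30, however. Proliferation is similar with either volume by about day four, and satellite cells behave similarly at a month. What matters most for you is thorough fibre damage, so that the tissue you measure has actually regenerated.

1. Assign mice on each diet to sorting or histology, and include uninjured animals on both diets to reveal any baseline difference.
2. Under anaesthesia and with analgesia, inject 50 µL of 1.2% barium chloride through a 30-gauge needle. Deliver it along the muscle's long axis while withdrawing slowly, and pause before exiting. Keep the operator and technique the same across groups.
3. At day 30, weigh the muscles. Digest those assigned to sorting under identical conditions, apply the same gates, and record the absolute number of satellite cells per muscle.
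4. Section the others at several levels, and stain for Pax7, laminin and nuclei. Central nuclei identify regenerated fibres, so use them to confirm that the injury reached most of the muscle.
5. With the diet labels hidden, measure the cross-sectional area of centrally nucleated fibres and count Pax7-positive cells in the same regions. Note any spared patches separately.
6. Within each diet, divide satellite cells per regenerated muscle by satellite cells per uninjured muscle. Compare these ratios, the raw counts and the fibre sizes, treating each mouse as one replicate.

You do not need a smaller injection or an early pilot. Reducing the volume could leave undamaged regions that blur the comparison, so go ahead with 50 µL.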